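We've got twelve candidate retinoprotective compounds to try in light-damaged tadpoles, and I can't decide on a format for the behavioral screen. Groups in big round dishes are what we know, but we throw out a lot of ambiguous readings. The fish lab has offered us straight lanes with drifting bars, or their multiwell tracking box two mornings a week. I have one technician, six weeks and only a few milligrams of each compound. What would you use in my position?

I'd use the straight lanes. Distance moved with the bars gives you a number for every animal, which removes most of the judgment calls, and you can dose in small volumes and test in clean medium to save compound. The catch is that settings for fish may not suit tadpoles, so pilot it first.

1. Spend week one comparing undamaged and light-damaged siblings, one per lane in about 1 cm of medium. Start with high-contrast bars about 1 cm wide moving at 1 cm per second, then try half and double each. Choose a light exposure that roughly halves the response, leaving room to see rescue.
2. In the same week, check tolerability on a few animals at 1, 10 and 30 micromolar, unless known potency suggests otherwise, keeping DMSO at or below 0.1%. At a molecular weight of 400, 50 mL at 10 micromolar takes 0.2 mg, so budget for renewals and freeze aliquots.
3. In weeks two to four, screen four compounds weekly at the highest tolerated dose, starting a day before light exposure. Use 12 to 16 animals each, split over at least three dishes, with damaged and undamaged vehicle controls from the same clutch. Treat the dish as your replicate.
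4. If these are feeding Xenopus, keep all groups in food-free medium for about 24 hours before testing, and feed straight afterward. Full tadpoles often swim too little to score, which may explain some of your ambiguous readings. The best fast length is uncertain, so check in week one that most swim and stay healthy.
5. Let animals settle for five minutes, then film six trials of 30 to 60 seconds, alternating direction. Score net movement blind, and include stationary bars to catch sedation or hyperactivity.
6. Keep the last two weeks for repeating the best two or three in a fresh clutch and checking retinal sections. Fix eyes from every group as you go, since behavior can miss partial rod loss.

The tracking box is better for spotting motor side effects, but light and dark responses don't require image vision, and two mornings leave little slack. If the lanes can't separate your controls in week one, return to round dishes with single animals, scoring time spent swimming with and against the pattern.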